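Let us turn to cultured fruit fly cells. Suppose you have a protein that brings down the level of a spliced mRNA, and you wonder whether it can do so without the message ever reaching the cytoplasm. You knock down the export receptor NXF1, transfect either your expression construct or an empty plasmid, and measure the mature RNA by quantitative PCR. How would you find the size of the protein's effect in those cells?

Start by protecting your control. The nuclear exosome may destroy the RNA you have trapped, and you cannot measure a further fall in something that has nearly vanished. Deplete Rrp6 together with NXF1. Follow the empty-plasmid cells over time, and collect once export is blocked and older message has cleared, while spliced RNA is still plentiful. Compare the two plasmids there against a stable reference. This idea comes from yeast, and laboratories disagree about it, so confirm that removing Rrp6 brings your transcript back. Another nuclease might matter more.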